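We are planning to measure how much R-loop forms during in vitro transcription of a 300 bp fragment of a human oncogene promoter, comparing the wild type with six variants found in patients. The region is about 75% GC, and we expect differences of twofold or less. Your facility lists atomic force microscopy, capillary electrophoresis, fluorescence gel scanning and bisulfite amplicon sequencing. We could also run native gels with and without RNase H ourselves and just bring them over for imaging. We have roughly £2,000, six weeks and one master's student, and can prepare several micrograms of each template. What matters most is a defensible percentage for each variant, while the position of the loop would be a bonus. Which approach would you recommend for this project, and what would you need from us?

I'd run native gels yourselves, using Cy5 end-labelled templates, and bring them for fluorescence scanning. One dye per molecule gives a direct percentage, and gels are cheap enough for the replication that differences below twofold need.

Make all seven templates with the same labelled primer and a T7 promoter, oriented to give the biologically relevant transcript. Transcribe about 20 nM DNA for 20 to 30 minutes at 37°C, remove free RNA with RNase A in 300 mM NaCl, then deproteinise and purify. Run untranscribed, transcribed and RNase H-treated samples on 5% polyacrylamide, and report the shifted fraction without RNase H, using the digest to confirm identity.

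Subtracting what survives could skew your comparison, as R-loops with a G-quadruplex in the displaced strand may resist digestion unequally between variants. This isn't universal, so check with a digestion time course at 37°C. Count survivors only if they run above untranscribed, quadruplex-folded template and vanish when ITP plus GMP replaces GTP, weakening the hybrid.

Spend two weeks piloting the wild type, choosing a time before the signal plateaus, then do four to six independent replicates with wild type on every gel. Check RNA yields too, as variants may simply transcribe differently.

We'd need the sequences, dye, gel dimensions and a lane map, with gels brought wet and unstained. Use Orange G loading dye, since blue dyes interfere with Cy5. Confirm scanning charges first, but consumables should fit comfortably within budget.

Any remaining money could go on non-denaturing bisulfite sequencing to locate the loop in the wild type and most interesting variant. Atomic force microscopy is the fallback if shifts won't resolve, though counting is slow, and capillary electrophoresis would take too much development.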